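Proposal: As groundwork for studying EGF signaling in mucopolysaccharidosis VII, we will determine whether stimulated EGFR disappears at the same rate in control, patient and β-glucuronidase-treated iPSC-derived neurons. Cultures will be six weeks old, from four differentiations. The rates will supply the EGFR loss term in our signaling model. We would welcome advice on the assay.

Review: Following a single receptor in a storage disease invites scrutiny, because cargoes travel differently and one can be spared while another is held up. These neurons can process EGFR normally despite an enzyme-correctable failure to degrade the raft receptor CAR, probably a consequence of entry route. That misleads when EGFR is taken to represent other receptors. Your claim, however, concerns EGFR itself, in the cells that you intend to model, so nothing is being extrapolated.

The standard single-receptor assay is appropriate. Bind EGF at 200 ng/mL for 15 minutes at 4°C, move to ligand-free medium at 37°C, and begin with harvests at 0, 0.5, 4 and 24 hours, adjusting to capture the decline in control neurons. Normalize EGFR to actin and to baseline, and fit a loss rate for each group.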